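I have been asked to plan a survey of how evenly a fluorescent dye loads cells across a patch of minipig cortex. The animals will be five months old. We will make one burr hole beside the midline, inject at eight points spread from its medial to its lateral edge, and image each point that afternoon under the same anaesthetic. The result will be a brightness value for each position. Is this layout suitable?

A hasty redesign that crowded all eight points toward the midline would give me a poor survey, because it would leave the lateral half of the patch unmeasured.

The temptation comes from delayed imaging. When young minipigs are injected and then reopened 1–3.5 months later, lateral sites end up under bone while medial ones stay visible. That rests on limited observation, and the cause is unsettled. The skull may shift relative to the brain as it grows, or healing bone may narrow the hole. But we are imaging on the afternoon of the injections, and neither process could cover a site in a few hours. I do not need to know which explanation is right.

My procedure can therefore be the ordinary one. First, I will expose the cortex and confirm that the objective can reach all eight intended positions. Second, I will choose entry points across the full width, avoiding the sagittal sinus and the cortical vessels. Third, I will inject the same amount of dye in the same way at each point, and mark the points on a surface photograph so that each value is assigned to the right place. Fourth, I will confirm that any bleeding has stopped and allow the loading time our dye protocol specifies. Finally, I will image every point with the same settings and plot brightness against position.

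If a lateral point is dim, I will check focus, surface blood and dye delivery, just as I would for a medial point. I will have no reason to drill away more skull in search of it, because it will still be lying in the opening where I put it.

Should someone later add a recovery period and a second session months on, I would revisit the placement. For this job, I am keeping all eight points spread across the opening.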